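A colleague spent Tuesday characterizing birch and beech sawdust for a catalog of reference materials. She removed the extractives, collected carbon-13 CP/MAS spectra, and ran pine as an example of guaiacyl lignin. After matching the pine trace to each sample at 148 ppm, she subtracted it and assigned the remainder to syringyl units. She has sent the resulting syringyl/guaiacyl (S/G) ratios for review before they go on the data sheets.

These values may rank correctly, but expect them to be about half what they should be and bunched together. Pine has its own 153 ppm shoulder, which probably takes genuine S intensity with it.

She should fit one representative spectrum with S at 153 ppm and G at 148.5 and 146.5 ppm, lock positions, widths and shapes, and refit every sample with only amplitudes free. S/G is the S area divided by the summed G areas. Support comes from poplar and differs between laboratories, so she should compare several samples with HSQC NMR.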